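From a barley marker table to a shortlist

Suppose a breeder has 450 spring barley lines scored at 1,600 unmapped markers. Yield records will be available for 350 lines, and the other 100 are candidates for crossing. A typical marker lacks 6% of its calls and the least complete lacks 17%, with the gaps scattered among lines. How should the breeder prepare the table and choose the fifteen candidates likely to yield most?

The treatment of gaps matters most when there are many of them. In cereal panels whose unordered markers lack up to about 70% of their calls, random forest imputation can give better predictions than marker means, even while recovering hidden calls poorly. The first task is therefore to look at the missing fraction of each marker, since an overall average could conceal a large group of sparse ones.

Here the worst marker lacks 17%. When none lacks more than about 20%, multivariate imputation adds little to prediction, and a forest could take hours or days of processor time for much the same accuracy. Ordinary mean filling is the right choice.

First, code each call as 0, 1 or 2 copies of one allele. Make sure that the symbol for a missing call is not read as zero, and retain all 1,600 markers.

Second, average the observed calls at each marker, without reference to yield, and enter that value in each of its gaps. If 300 lines score 0 and 100 score 2, the remaining 50 each receive 200/400 = 0.5. Leave such values unrounded.

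Third, subtract each marker's mean from its column. Filled entries become zero, so they push a line's prediction neither up nor down.

Fourth, fit ridge regression to the 350 training lines. With their marker rows in Z and their centered yields in y, the estimated effects are u = (ZᵀZ + λI)⁻¹Zᵀy. Here I is the identity matrix and λ is the ratio of residual variance to marker-effect variance, which mixed-model software can estimate.

Finally, multiply each candidate's centered marker row by u to obtain its predicted yield deviation. The breeder should sort the 100 candidates on these values from the mean-filled table and cross the top fifteen.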